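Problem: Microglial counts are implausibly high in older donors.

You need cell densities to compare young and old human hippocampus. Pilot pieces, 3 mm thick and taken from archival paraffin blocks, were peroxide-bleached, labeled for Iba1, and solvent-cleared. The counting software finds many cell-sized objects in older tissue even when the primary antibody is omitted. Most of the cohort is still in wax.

Likely cause: Lipofuscin has survived bleaching and is being counted as cells.

Remedy: Treat the remaining blocks with copper before they meet any antibody. Adding it to stained tissue, as is customary for thin sections, also weakens specific fluorescence in cleared blocks. Faint microglia could then drop below threshold, replacing an overcount with an undercount.

Once the peroxide is washed out, shake both age groups gently in 10 mM copper sulfate in 50 mM ammonium acetate (pH 5). Allow three hours at room temperature, protected from light. Follow with two one-hour PBS washes and one overnight, then begin labeling. The pigment will stay subdued through weeks of staining and clearing.

Verification: Support for this order is qualitative, and laboratories report mixed outcomes. Before calculating densities, image matched treated and untreated pieces at fixed settings, each with a no-primary control. Measure background and background-subtracted Iba1 intensity at the edge and core. False objects should fade while microglia stay bright.

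For pieces already stained, try copper on a spare first. Expect signal loss that washing may not reverse.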